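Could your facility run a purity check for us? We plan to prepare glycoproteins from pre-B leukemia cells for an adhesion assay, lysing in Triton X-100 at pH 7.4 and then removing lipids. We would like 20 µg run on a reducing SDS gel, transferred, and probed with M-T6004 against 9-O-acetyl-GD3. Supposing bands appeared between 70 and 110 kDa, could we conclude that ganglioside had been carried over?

That reading assumes the proteins could offer the antibody nothing after such rough handling. But detection often needs just one small feature, which may last when the rest is ruined. Nematodes dipped in near-boiling water die, for instance, yet their membrane-anchored fluorescent proteins generally keep glowing, for reasons unknown.

Here the rough handling is the gel, and the small feature is a sugar. Your antibody recognizes a glycan, and proteins probably carry similar ones. You could therefore condemn a clean preparation and waste it on repeated lipid extractions.

So no, bands would not demonstrate carryover. These antibodies detect numerous proteins in pre-B leukemia lysates, including sialylated nucleolin near 100 kDa and another band near 75 kDa, and protein-bound 9-O-acetyl sialic acid can withstand electrophoresis and transfer. Even staining of your starting cells can't be assigned wholly to ganglioside. If a 100 kDa band appears, we suggest immunoprecipitating nucleolin and blotting it with M-T6004. For the purity question, let us extract an aliquot for lipids, avoiding alkali, and test that by thin-layer immuno-overlay.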